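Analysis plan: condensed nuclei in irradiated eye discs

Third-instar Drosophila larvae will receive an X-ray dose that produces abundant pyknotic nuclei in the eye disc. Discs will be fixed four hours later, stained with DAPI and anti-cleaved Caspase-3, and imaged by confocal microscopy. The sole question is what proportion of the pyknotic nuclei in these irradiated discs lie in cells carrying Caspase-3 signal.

Marker choice needs extra care when the target is natural death in normal discs, which Caspase-3 can miss. Cleaved Dcp-1 may reveal that death, although outcomes vary by laboratory and need checking locally. Here, the question concerns only strongly induced death, which Caspase-3 labels clearly. The standard stain is suitable.

1. Discs will be stained with Cell Signaling anti-cleaved Caspase-3 (D175) at 1:500 and counterstained with DAPI. Some irradiated discs will be processed without primary antibody to assess background fluorescence.

2. Stacks will be collected with the same laser power, gain and section spacing throughout, avoiding saturation. This allows a single scoring rule to apply to every disc.

3. Pyknotic nuclei will be identified by their small size and dense DAPI staining, with the antibody channel hidden so that it cannot influence selection. A tight cluster of fragments will count as one event.

4. Each selected nucleus will be scored for signal within or immediately around it, using a fixed threshold checked against the visible staining. Scoring will use individual optical sections, because projections can superimpose different cells.

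5. For each disc, the number of positive pyknotic nuclei will be divided by the number scored. One disc per larva will be used, and the mean proportion will be reported with a confidence interval across larvae.

6. Unlabeled pyknotic nuclei will be recorded as lacking detectable signal at fixation. Conclusions will be restricted to irradiated discs at this time point.

No part of this calculation depends on how much death occurs in an untreated disc, so a second marker and a genetic test of baseline signal are unnecessary. The study will proceed with Caspase-3 and DAPI as proposed.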